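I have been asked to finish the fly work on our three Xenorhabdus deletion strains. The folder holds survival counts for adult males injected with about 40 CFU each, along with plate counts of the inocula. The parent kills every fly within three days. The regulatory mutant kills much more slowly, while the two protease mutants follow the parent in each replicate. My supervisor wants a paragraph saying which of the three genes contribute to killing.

I can write up the regulator, but I cannot yet clear the proteases, because no fly survives the parent. With a bacterium this lethal, even 40 cells may be enough for a mildly impaired strain to overwhelm a fly on the usual schedule. Replicates would reproduce that saturation faithfully. The regulatory mutant is no reassurance either, since it shows only that I can see a large defect.

I will first dilute the parent in roughly threefold steps until a few flies live. I want a dose that kills about 90–95%. Then I will inject all four strains side by side at that dose and at three times it, with more than 50 flies per group in each experiment. My starting guesses are 10 and 30 CFU, but those figures have little evidence behind them, so my own titration decides.

Can I deliver so few cells? For a Poisson mean of m, the coefficient of variation is 1/√m and the fraction receiving nothing is exp(−m). At 10 CFU, that means 32% variation and fewer than 0.01% uninfected, which I can accept. At 3 CFU, 5% receive nothing, which could explain all my survivors.

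I must plate every inoculum, because a slightly underdosed mutant would look attenuated. Deaths will come later, so I will score for about four days. At each dose, I will compare each mutant with that day's parent by log-rank test and report time to death and final survival. I will repeat with independent cultures and, if possible, complement any deletion that has an effect.

A defect at both doses would suggest a larger contribution, and one confined to the lower dose a smaller contribution. Neither would establish a role in infection by feeding. For now, my sentence on the proteases reads, "No difference was detected at 40 CFU."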